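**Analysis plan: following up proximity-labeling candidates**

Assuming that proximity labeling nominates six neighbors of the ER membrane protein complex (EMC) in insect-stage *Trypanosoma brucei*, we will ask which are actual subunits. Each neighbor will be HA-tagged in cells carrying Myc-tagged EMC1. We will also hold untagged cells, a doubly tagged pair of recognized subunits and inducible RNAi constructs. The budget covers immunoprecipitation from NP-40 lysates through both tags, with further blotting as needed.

A blank reverse pull-down will not disqualify a neighbor, because real members of this complex often precipitate one way only. We will proceed as follows.

1. We will first separate intact complexes on 4–12% native gels, using crude membranes in 1.5% digitonin. Bands that either antibody also detects in untagged cells will be ignored.

2. Labs see different outcomes, so one extract of the recognized pair will supply both a native blot and pull-downs each way. Lanes will receive 1% of input, 3–10% of eluate for the bait, and the rest for its partner. A bait-free pull-down and an unrelated-protein blot will test specificity.

3. If that pair co-migrates but precipitates one way, one direction will suffice. If it precipitates both ways, one-way neighbors will also undergo step 5.

4. Neighbors will run alongside EMC1. We will answer an absent band by progressively reducing detergent before retagging, rejecting or declaring mere association.

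5. In doubtful cases, we will deplete a recognized subunit and compare native and denaturing blots. A neighbor that persists but loses its native band gains support. A general decline is weak evidence, since non-subunits decline too, and an unchanged band excludes nobody, since assembly can proceed without certain subunits.

A collaborator asks, "How much can we trust these gels, and what if they don't work?"

All the trypanosome EMC subunits co-migrate on them, including one that pull-downs miss. Whether the gel or its detergent deserves the credit is unsettled, as is how often outsiders migrate at the same position, so co-migration alone stays provisional. If our complex collapses even in mild detergent, the gels cannot decide membership, and we will report specific interactions, accepting clean two-way pairs as usual. Otherwise, we will admit neighbors that reproducibly co-migrate and specifically co-precipitate either way.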